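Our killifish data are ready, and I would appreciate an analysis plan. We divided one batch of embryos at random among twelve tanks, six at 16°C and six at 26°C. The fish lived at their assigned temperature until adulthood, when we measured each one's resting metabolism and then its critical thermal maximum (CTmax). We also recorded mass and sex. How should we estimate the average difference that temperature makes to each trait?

Most people would compare the two temperature groups directly, allowing for body size and shared tanks, and that is right here.

Extra care is needed when fish are measured cold after earlier warm acclimation and testing. In killifish, that history can leave CTmax roughly a degree higher and metabolism lower a month later, with no evident counterpart in the other direction. Counterbalancing cannot cancel it, so those designs call for going cold first or allowing a longer cold leg, and checking any order effect at each temperature. Your fish have lived at one temperature since they were embryos, so the cold group has no warm spell to carry over.

Fit `trait ~ temperature + log(mass) + sex + (1 | tank)`, using CTmax in degrees and the logarithm of metabolic rate. Inspect the residuals, and allow separate variances if the groups differ in spread. Report the CTmax difference and the back-transformed metabolic ratio, each with a confidence interval. These describe the average effect of lifelong temperature, including its influence on development.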